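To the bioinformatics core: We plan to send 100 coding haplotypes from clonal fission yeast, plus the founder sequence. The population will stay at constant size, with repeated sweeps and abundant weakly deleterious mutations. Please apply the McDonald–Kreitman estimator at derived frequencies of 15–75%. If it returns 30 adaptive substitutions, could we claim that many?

Your request leaves some material unexamined, and totals go wrong when that material is distinctive. Lung washes, for instance, can understate fibre damage, possibly because badly congested tissue gives up few cells.

Here the unexamined variants lie above 75% and record sweeps carrying harmful mutations towards fixation. Without them, fixed hitchhikers pass for adaptations, so 30 would probably be too many.

We would first diagnose whether hitchhiking, clonal interference or background selection dominates. If the non-synonymous/synonymous ratio is clearly higher below 15% than at 15–75%, your sweeps make hitchhiking likely, and we would include every unfixed variant from 15% up. Interference would favour your window, while background selection could make both underestimate. We will return both estimates with counts.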